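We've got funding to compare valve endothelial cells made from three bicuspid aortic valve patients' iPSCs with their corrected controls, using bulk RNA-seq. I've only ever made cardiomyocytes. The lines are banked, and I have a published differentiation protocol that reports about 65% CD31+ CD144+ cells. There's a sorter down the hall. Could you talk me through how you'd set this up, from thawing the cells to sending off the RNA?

I'd run three independent differentiations per line, sort the endocardial fraction, and extract RNA straight away. With one control per patient, that makes 18 samples. Your 65% probably includes vascular endothelium, and differences in that mix can masquerade as disease effects. Add LEPR, enriched in endocardium including valve, and CLDN5, which marks vascular cells. Don't substitute NPR3, which valve endothelium lacks.

1. Thaw with ROCK inhibitor and allow two or three passages. Check mycoplasma, karyotype, identity and the corrected variant.
2. Pilot one pair through to RNA, then check that all six lines differentiate. Titrate density and any CHIR as you would for cardiomyocytes. This sort isn't established across lines, so check by qPCR for more ADGRG6 and less PDGFB than in the CLDN5+ fraction. Also check NFATC1 and GATA4 against HUVECs.
3. Always grow and sort each patient beside their control, with matching reagent lots, feeding times and harvest day. Start with two or three wells of a six-well plate per sample.
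4. Dissociate with Accutase, since trypsin can strip CD144. Stain for all four markers for 30 minutes on ice, wash, filter and add DAPI. Use antibodies against extracellular epitopes, testing CLDN5 on live vascular cells. Bring unstained, single-stain and fluorescence-minus-one controls.
5. Sort 100,000 to 200,000 live, single CD31+ CD144+ LEPR+ CLDN5− cells through a 100 µm nozzle into cold medium. Record each fraction's percentage, which may itself be a phenotype.
6. Pellet, lyse in RLT Plus with reducing agent, and store at minus 80°C. Extract on micro columns with DNase, keeping pairs together.
7. Aim for at least 100 ng with a RIN of 8 or more, confirming your provider's requirements. Ship on dry ice for one batch of stranded poly(A) libraries, at about 30 million read pairs each. Keep some RNA for qPCR.

If LEPR resolves poorly, collect CD144+ CLDN5− cells and confirm LEPR by qPCR. CD144 beads are gentler, but keep the vascular cells. If your protocol includes maturation after enrichment, complete that and recheck purity at harvest. The gate doesn't separate valve from chamber endocardium, so call the cells endocardial-enriched.

Plan the analysis as a paired comparison of three patients, since repeat differentiations aren't extra donors. Allow three to four months, including a spare run.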